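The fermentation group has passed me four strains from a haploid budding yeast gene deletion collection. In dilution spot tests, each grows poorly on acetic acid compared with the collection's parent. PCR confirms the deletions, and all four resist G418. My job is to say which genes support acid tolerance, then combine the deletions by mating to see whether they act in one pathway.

The routine would be to repeat the spots and start mating, but every repeat would inherit whatever else is in those tubes. A secondary mutation could explain the sensitivity. A stock could also have become diploid while keeping its marker and its ability to mate. Crossed to a haploid, it would give a triploid whose dead spores I might read as a genetic interaction.

I'll therefore stain DNA and run flow cytometry on all four, with known haploids and diploids as references, before setting up any cross.

The larger job is remaking each deletion. I'll transform the marked cassette into a fresh haploid parent, verify both junctions, confirm ploidy, and freeze several independent transformants straight away. They will go on plates with and without acetic acid beside a matched control, since general growth could change too. A backcross will show whether sensitivity follows the marker.

I don't know how often this collection misleads, and a mismatch wouldn't tell me its cause. Only genes whose phenotype recurs and cosegregates will go into my report as supporting tolerance.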